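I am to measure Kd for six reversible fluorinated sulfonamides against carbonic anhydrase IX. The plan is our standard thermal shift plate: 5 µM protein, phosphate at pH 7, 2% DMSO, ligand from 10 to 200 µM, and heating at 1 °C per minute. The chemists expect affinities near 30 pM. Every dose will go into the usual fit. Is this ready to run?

I would be applying an equilibrium model to a very stable complex while steadily changing its conditions. Such a model assumes that the system keeps up. If the partners separate too slowly, the reading may stop responding to concentration, and the fit will misread that as information about affinity.

Here the model expects Tm to keep climbing after saturation. But picomolar sulfonamides on this enzyme can give a jump at 1:1 followed by a plateau, possibly because they dissociate too slowly during heating. The Kd inferred from a given Tm is proportional to free ligand, so each extra plateau dose makes binding look weaker. Over our range, the fit would come out ten to twenty times above the stoichiometric estimate. Since we start at two equivalents, I wouldn't even see where the jump occurs.

So the plate needs changing. I'll measure active protein carefully, add closely spaced doses from 2.5 to 10 µM, and keep some high ones to show the shape. If Tm keeps rising, I'll fit everything. If it flattens at one equivalent, I'll fix the unfolding parameters and binding enthalpy, and make the ligand-depletion model pass through the ligand-free Tm and the first saturated point, leaving the rest plotted but unfitted.

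Then I'll repeat at pH 5, where binding is weaker, using that condition's unfolding parameters. I'll convert both results to intrinsic Kd with the pKa values of the sulfonamide and zinc-bound water, and mark as unconfirmed any pair that differs by more than about twofold.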